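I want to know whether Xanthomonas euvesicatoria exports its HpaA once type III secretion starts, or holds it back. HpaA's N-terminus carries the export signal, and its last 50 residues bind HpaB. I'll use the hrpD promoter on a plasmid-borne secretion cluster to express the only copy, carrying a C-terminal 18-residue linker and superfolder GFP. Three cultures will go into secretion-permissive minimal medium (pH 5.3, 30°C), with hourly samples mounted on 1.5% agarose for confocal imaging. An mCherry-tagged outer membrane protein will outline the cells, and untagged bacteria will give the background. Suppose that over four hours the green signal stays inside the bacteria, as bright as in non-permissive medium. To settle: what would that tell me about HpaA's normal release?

Let's follow one fusion molecule to the exit. Its N-terminal signal is free, so it can engage the secretion apparatus, but it must then pass unfolded through a channel roughly 2 nm wide. Behind HpaA comes a GFP barrel roughly 3 nm across and 4 nm long. Type III systems are weak unfoldases that generally fail on folded GFP, and the superfolder version is especially stable. The linker adds roughly 6 nm of slack, but the barrel still has to go through.

Could export beat folding? Superfolder GFP folds in seconds to a minute or so, whereas we are asking about a pool that waits many minutes to hours for secretion to begin. Besides, every green molecule has already folded. So essentially all the protein we can see is in a form that resists export. Stalled fusions might also plug the cell's limited number of channels, and with no untagged HpaA present, we can't assume secretion proceeds normally.

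We might also worry that the tag disrupts HpaB binding at the adjacent last 50 residues. The linker may well preserve that contact, but even perfect binding would leave the barrel stuck. Now we set our two hypotheses side by side. If native HpaA is retained, we see green cells. If native HpaA is exported, the tag traps it and we again see green cells. Neither the membrane outline nor the untagged background separates these cases.

So four hours of undiminished internal fluorescence would tell us essentially nothing about HpaA's normal release. We should instead use untagged HpaA with an antibody, or a small epitope tag checked for complementation, and immunoblot cells and concentrated supernatant over time. We need a secretion-deficient mutant such as hrcN, a cytoplasmic protein to reveal lysis, and a known substrate to confirm that secretion started. Running the GFP strain alongside would show whether the fusion also blocks that substrate.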